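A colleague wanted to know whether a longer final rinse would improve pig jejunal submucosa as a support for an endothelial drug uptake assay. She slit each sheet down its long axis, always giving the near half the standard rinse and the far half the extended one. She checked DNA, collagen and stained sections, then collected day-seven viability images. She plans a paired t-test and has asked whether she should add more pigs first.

More pigs cut this way would only make a biased estimate more precise. The tissue has a smooth region alongside a wrinkled one, and her cut may have given each rinse a different material. Endothelial viability can run a good third of the scale higher on smooth tissue, although DNA, collagen and sections look similar. That can reverse a comparison of detergents, and it could just as well hide or imitate a rinsing benefit. Her present images cannot support even a tentative preference.

She should examine any offcuts or photographs, then repeat the work. On each new sheet, she should identify the regions by eye, cut along their boundary and randomly assign pieces of both to both rinses. After at least seven days of culture, she should calculate extended minus standard for each pig and region, then report mean differences with confidence intervals across pigs. Pooling is justified only if the regional answers agree.

The regional effect has had little independent confirmation, so she should also measure it among identically rinsed pieces.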